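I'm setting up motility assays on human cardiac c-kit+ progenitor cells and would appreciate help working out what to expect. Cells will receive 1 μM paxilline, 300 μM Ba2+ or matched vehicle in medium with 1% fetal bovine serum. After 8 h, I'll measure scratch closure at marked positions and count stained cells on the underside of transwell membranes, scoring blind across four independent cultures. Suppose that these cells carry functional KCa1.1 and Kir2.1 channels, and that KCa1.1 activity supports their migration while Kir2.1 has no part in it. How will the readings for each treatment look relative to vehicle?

My first question is whether either blocker could change these readings through another target. Paxilline can inhibit the SERCA calcium pump, but that generally takes several micromolar or more, whereas it blocks KCa1.1 at nanomolar concentrations. At 1 μM in low serum, I expect channel block to dominate. Ba2+ can block KCa1.1 too, which would matter here, but it is far weaker from outside the cell than from inside. Substantial external block generally needs millimolar levels, so 300 μM should largely spare that channel.

I also wonder whether altered division could masquerade as altered movement. Eight hours in 1% serum is only a small fraction of a cell cycle, though, so even a marked change in proliferation would contribute little to either readout.

I therefore expect paxilline to give less scratch closure and fewer cells on the underside of the transwell membrane than vehicle. The reduction will probably be partial, since KCa1.1 is only one contributor to migration. With Kir2.1 playing no part, the Ba2+ cultures should look about the same as vehicle in both assays.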